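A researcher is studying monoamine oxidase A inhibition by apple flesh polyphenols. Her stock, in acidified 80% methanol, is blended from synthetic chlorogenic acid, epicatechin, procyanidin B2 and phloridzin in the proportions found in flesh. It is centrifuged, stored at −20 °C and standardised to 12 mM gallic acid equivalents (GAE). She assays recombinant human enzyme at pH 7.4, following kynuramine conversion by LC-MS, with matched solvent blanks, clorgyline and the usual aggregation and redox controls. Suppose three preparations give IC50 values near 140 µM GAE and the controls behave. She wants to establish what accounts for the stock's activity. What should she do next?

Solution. Start with what can be in the tube. In a fruit extract, activity expressed as gallic acid equivalents might belong to a potent trace compound that the phenolic measurement barely registers, and fractionation would be needed to find it. This stock is blended from four synthetic compounds, so nothing has been carried over from apples. The candidates are known and can be tested directly.

Next consider whether the inhibition could be an artefact. Reaching 140 µM from 12 mM is roughly an 86-fold dilution, leaving just under 1% methanol and a little acid, both covered by the matched blanks. Catechols can oxidize at pH 7.4 and procyanidins can bind proteins nonspecifically, but the redox and aggregation controls behave. LC-MS also avoids the optical interference that polyphenols cause in fluorescent assays. There is no good reason to reopen these questions.

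Storage could alter the ingredients, since acidic methanol can esterify chlorogenic acid and cleave procyanidin B2. Both reactions should be slow at −20 °C, however, and agreement among three preparations gives no hint of a variable breakdown product. A search for such products would be premature.

The units affect how the comparison is set up. The four compounds respond differently in a total phenolic assay, so 140 µM GAE is not their summed molarity. Her recipe nevertheless gives the actual concentration of each at that dilution. Those are the relevant doses, because a potent but scarce ingredient may contribute less than a weaker, abundant one.

She should therefore run concentration-response curves for the four individual compounds in the existing assay, spanning their concentrations in the blend at its IC50, with the complete blend alongside. Comparing the inhibition each gives at its own share will show whether one dominates or several contribute, and whether together they explain the whole. It is very likely that these four account for the activity, although which matters most cannot be told until she measures them.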